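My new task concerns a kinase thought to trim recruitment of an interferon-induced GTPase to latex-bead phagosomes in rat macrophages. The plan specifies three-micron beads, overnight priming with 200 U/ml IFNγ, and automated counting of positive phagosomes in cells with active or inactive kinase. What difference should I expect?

I'm setting a modest brake against a powerful drive, then asking only whether anything happened. With drive to spare, the outcome needn't budge. Male flies with a real shift in mate preference can still reject another species' females completely, probably because several redundant cues repel them.

My priming could be equally overwhelming, and the software will count a half-emptied phagosome as positive. I suspect I'll see little difference even if the kinase works. Such masking occurs at parasite vacuoles in mouse fibroblasts, though I can't assume it in these cells.

To find out, I'll titrate IFNγ down to 0.1 U/ml, treating the fibroblast figure of about 0.3 as a first guess at threshold. I'll have the software outline beads and report GTPase intensity for each phagosome. I'll believe a negative only if intensities match along the rising part of the curve.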